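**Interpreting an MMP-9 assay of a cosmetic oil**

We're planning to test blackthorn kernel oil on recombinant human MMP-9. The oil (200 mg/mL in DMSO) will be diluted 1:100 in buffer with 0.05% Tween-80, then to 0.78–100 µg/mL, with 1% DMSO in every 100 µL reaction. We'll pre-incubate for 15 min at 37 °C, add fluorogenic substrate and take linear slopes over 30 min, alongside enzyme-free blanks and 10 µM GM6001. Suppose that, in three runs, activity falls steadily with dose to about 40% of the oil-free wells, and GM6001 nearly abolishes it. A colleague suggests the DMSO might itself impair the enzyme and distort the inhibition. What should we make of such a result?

DMSO can impair enzymes, but here it is present at 1% in every reaction, including the oil-free reference. If it removed a tenth of the activity, it would do so throughout and cancel from the ratio. To produce a dose-dependent fall to 40%, its effect would have to grow sharply with the amount of oil. That is implausible, since the oil occupies only about 0.01% of the volume and leaves the aqueous DMSO concentration essentially unchanged.

Tween-80 cancels in the same way if the same buffer is used throughout. If the later dilutions use detergent-free buffer, it will instead track the oil, but will reach only 0.0025% at the top dose. MMP assays routinely tolerate more nonionic detergent than that, so it is an unlikely source of a 60% loss, and keeping it constant removes the question.

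The droplets themselves do not cancel. Enzyme-free blanks remove background and drift, but cannot correct for dimming of the fluorescent product, and GM6001 shows only that the signal depends on metalloproteinase activity. However, an optical explanation requires so little oil to remove about 60% of the signal over a path of roughly 3 mm. Absorption should be slight at this dilution, and faint turbidity is likely to cost far less than that. Adding cleaved substrate to wells with and without oil would measure any small correction.

The result should therefore be read as dose-dependent inhibition of MMP-9 activity by the dispersed oil, reaching about 60% at 100 µg/mL relative to vehicle, and DMSO does not explain it. The curve crosses 50% within the tested range, so an apparent IC50 can be interpolated. That value describes the whole oil under these assay conditions, without identifying the active constituent or its mechanism.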